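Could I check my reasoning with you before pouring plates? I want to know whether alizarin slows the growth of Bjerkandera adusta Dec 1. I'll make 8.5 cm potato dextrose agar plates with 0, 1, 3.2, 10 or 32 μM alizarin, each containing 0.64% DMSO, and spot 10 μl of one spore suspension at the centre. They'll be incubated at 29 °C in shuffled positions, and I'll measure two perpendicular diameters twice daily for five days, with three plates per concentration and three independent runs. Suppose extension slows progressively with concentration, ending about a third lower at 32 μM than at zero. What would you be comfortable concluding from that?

My first thought is the DMSO, since it can affect fungal growth in its own right. But every plate gets 0.64%, including the zero, so any effect it has is already in your baseline. To create a graded response it would have to vary with the alizarin, and it doesn't. That level is also generally well tolerated by filamentous fungi, so there should be plenty of growth against which to see inhibition.

The shared spore suspension and shuffled positions take care of inoculum and incubator differences. Measuring twice daily lets you take the slope of diameter against time, after germination and before the colony reaches the edge, so you can distinguish slower extension from a later start. A progressive decline reaching a third, repeated in three independent runs, would be well beyond ordinary ruler error.

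I'd be comfortable concluding that alizarin slows radial growth of B. adusta Dec 1 in a concentration-dependent way, by about a third at 32 μM on this agar at 29 °C. Go ahead and pour the plates.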